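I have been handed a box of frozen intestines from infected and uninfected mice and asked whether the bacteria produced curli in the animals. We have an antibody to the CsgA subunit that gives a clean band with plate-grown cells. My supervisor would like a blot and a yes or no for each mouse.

My first instinct is to treat once with formic acid, as for plates. But tissue curli may withstand that and never leave the well, so I could write "no" beside a positive mouse. Instead I'll suspend the washed insoluble material in 90% formic acid, freeze it for an hour at −80°C and lyophilize for 24 hours, three times over with fresh acid. I must blot the wells too. I'm looking for monomer near 15–17 kDa and its dimer. If only the well lights up, I'll treat again before deciding.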